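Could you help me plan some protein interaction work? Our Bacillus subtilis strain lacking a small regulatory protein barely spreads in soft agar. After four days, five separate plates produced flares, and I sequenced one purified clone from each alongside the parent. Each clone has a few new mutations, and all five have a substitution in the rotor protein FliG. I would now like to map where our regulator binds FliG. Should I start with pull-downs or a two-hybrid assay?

Flares arise when cells outrun their neighbors, whether by overcoming your deletion, spreading faster generally, or both. Even five fliG hits could therefore reflect adaptation to soft agar.

Before testing binding, take independent wild-type colonies through the same four days, then sequence purified edge isolates and their parent. If fliG changes there too, it is probably an assay adaptation. If not, check that gene in more isolates, since a few can miss it. Group the mutant-specific changes by pathway, rebuild the leading candidates in the unselected mutant, and choose interaction targets from those that rescue.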